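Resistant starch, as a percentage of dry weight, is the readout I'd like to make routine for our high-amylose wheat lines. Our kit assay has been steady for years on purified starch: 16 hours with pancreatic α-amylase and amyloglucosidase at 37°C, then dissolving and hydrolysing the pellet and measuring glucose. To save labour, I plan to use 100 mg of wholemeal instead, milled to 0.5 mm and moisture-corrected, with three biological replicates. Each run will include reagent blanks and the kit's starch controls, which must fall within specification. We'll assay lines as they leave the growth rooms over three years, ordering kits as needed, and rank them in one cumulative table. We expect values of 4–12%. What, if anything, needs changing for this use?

For one cumulative table to work, the assay must measure resistant starch in wholemeal, and the same flour must give the same answer in year one and year three.

Signal looks ample, since 100 mg at 4–12% contains 4–12 mg of resistant starch. Free sugars leave with the supernatant and washes, and amyloglucosidase won't release glucose from cellulose in the pellet. Moisture is corrected, milling is fixed, and biological replicates cover variation between plants.

That leaves stability over time. My evidence is years of steady results and the kit controls, but both concern starch. Does steadiness on starch imply steadiness on wholemeal? In flour, granules sit within protein and cell wall fragments, alongside wheat proteins that inhibit α-amylase. Pancreatic amylase preparations can carry proteases, and a lot standardised for amylase activity needn't be standardised for those. More protease could expose granules or degrade inhibitors, lowering the wholemeal result while barely affecting purified starch. The controls could therefore pass while my samples shift, and blanks wouldn't show it either.

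Would 16 hours of digestion erase the difference? I can't count on that, because high-amylose granules digest slowly and what remains still depends on enzyme access. Would it average out? Lines arrive in sequence and kits are bought as needed, so a line's replicates will probably share one lot. I don't know that lots differ this way, but a shift of one percentage point would be an eighth of the expected range and could reorder many lines. Nothing in the present design would distinguish that from genetics.

I would switch to wholemeal, with two additions. First, include a low and a high wholemeal reference in every run, milled like the samples and frozen in enough sealed aliquots for three years. Second, run those references with the old and new kits side by side at each lot change, adding results to the cumulative table only once the lots agree or a consistent offset has been corrected.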